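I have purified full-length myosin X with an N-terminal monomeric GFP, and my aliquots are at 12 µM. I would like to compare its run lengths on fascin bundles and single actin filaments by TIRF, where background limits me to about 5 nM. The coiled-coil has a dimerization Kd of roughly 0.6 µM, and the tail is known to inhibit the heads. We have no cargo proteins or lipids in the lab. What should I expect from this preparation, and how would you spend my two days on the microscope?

Use the protein you have, and dilute it only at the moment of loading. You have a good chance of collecting plenty of runs.

For total chain concentration C, equilibrium gives free monomer M = (Kd/4)(√(1 + 8C/Kd) − 1) and dimeric fraction f = 1 − M/C. That is about 85% in your aliquot and under 2% at 5 nM. The second figure looks discouraging, but it applies only after the stock's dimers have had time to separate. Kd does not tell you how long that takes, and an off-rate based on a guessed on-rate is too uncertain to cancel an experiment. Tail inhibition also leaves room for success, because you need only an active minority.

1. Leave the aliquot at 12 µM, with no intermediate working stock. Your tag is suitable, since it is monomeric and far from the tail.
2. Attach the actin, block the chamber and find focus. Have motility buffer containing 50 mM KCl and 1 mM ATP ready at 30 °C.
3. Dilute to 5 nM, start a timer and load at once. This matters most, so make a new dilution for every chamber.
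4. Record at 5–10 frames per second for a few minutes. Expect runs of around three seconds, covering a couple of micrometers on bundles and under one on single filaments.
5. Count runs per actin length per minute in unbleached fields, and plot the counts against time since dilution to find your usable window.
6. Load another chamber with a dilution that has been left standing. Fewer runs there would support dimers carrying over from the stock.

Slow dissociation is the likely reason this works, but the dimers' abundance and lifetime have not been measured. Establish your window on the first day, then collect run lengths within it on the second.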